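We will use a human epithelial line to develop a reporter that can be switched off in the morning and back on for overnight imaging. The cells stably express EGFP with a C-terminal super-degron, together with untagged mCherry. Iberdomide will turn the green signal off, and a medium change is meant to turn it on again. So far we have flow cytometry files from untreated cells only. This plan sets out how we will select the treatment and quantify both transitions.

Whether tagged EGFP stays up after washout depends on the concentration used to remove it. In mouse cells, 0.1–1 μM gives a rise at 3 h followed by a fall at 6 h. About 10 nM depletes nearly as quickly and permits a lasting return to roughly 70%. Selecting the dose with the deepest depletion could therefore cost us the imaging period. Human cells can be 10–100 times more sensitive, so even 10 nM may be excessive here.

1. We will treat for about 6 h with 0.03, 0.1, 0.3, 1, 3 or 10 nM. Every concentration will go through washout, because the mouse figures cannot establish what is reversible in our line.
2. We will rinse the cells and supply drug-free medium. Vehicle wells will receive identical washes, and parallel wells will remain in drug to show continued depletion.
3. We will collect cells before dosing and at 0, 3, 6 and 24 h after washout. The 6 h collection is essential, since a temporary rise can pass for recovery at 3 h.
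4. Within the mCherry-positive gate, we will use geometric means to compute (EGFP − background)/mCherry. Each ratio will be divided by its matching vehicle ratio.
5. We will adopt the lowest concentration that dims the reporter sufficiently and keeps the 6 h and 24 h values near or above the 3 h value. A complete return to baseline will not be required.

If a condition rises and then falls, we will report its individual time points without fitting a steadily rising curve, and move to a lower dose. An extra wash at 2 h is not expected to rescue it. Drug retained in the cells might explain such a fall, but that is unproven, and more intensive washing is untested.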